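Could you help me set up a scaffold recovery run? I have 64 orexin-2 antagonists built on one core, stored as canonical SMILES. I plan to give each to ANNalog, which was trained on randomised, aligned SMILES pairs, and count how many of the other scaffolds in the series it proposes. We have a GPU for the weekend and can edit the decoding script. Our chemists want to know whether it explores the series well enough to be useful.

Rewrite those strings so that the shared core comes first. Even with thousands of samples, a canonical input will recover only about 5% of the scaffolds, which would undersell the model. Expect about 20% with the core leading, and nearly 25% if the decoder must also begin with it.

Match the core in each ligand with a substructure query. Shuffle the atoms with RDKit's RenumberAtoms and write with canonical=False until a string opens with the core. Confirm this through _smilesAtomOutputOrder, since a string merely rooted at a core atom can wander into a substituent early. Keep one per ligand.

Pass the opening core tokens to the decoder as already generated, leaving free any position your chemists want varied. Draw 5,000 outputs per ligand by multinomial sampling, which beats beam search on these inputs.

For each ligand, divide the distinct known Bemis–Murcko scaffolds recovered by the number known, omitting its own from both counts. Average across all 64, and give your chemists that figure.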